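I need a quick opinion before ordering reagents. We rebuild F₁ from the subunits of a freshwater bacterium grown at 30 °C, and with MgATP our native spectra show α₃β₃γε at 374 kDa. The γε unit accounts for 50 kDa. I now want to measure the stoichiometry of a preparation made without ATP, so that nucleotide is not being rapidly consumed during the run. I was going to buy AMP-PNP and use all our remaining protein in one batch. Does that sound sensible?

Try ADP or ATPγS first, and run a small pilot before committing your protein. Even when assembly needs no hydrolysis, AMP-PNP can leave the largest complex one αβ pair short, nearly 30% too light. The final pair seems less tolerant of an altered nucleotide than the first two. Not every lab finds the same, so include AMP-PNP and see for yourself.

Set up those three alongside ATP and a tube without nucleotide. Give α, β and γε, at 3:3:1, an hour at 4 °C with 2 mM MgCl₂ and 2 mM nucleotide. Keep both additives in the ammonium acetate when you measure, or the complexes will dissociate, and use soft settings.

Your ladder is 50 + 108n kDa, so look for 158, 266 and 374, along with versions that have shed ε. Judge each tube by its heaviest complex. If one ends at 266 while ATP reaches 374 at the same settings, cross-check it on a sizing column or by δ binding.

Scale up only a condition that itself reaches 374 kDa, remembering that ATPγS can be slowly hydrolysed. Compare activity with cell-made F₁ before calling the product functional.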